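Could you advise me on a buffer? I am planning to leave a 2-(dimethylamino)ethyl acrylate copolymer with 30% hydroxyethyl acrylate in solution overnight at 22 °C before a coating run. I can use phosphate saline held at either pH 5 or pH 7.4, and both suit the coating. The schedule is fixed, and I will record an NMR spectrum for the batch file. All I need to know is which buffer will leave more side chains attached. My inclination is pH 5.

You are asking only for the order of two buffers over the same fixed hold, and the usual reasoning gets that order right. Between pH 5 and 7.4, the lower pH is more protective for this polymer.

People run into trouble when they turn that reasoning into a storage time. A factor of ten per pH unit promises a 250-fold slowdown, whereas this copolymer gets something nearer tenfold. Its hydrolysis is also quickest at the beginning, so an average over weeks understates the first night's loss. Anyone promising that a solution will stay within a stated allowance needs early loss measured at the storage pH.

Your choice does not depend on the size of the advantage. Whether acid helps tenfold or 250-fold, the same bottle has more intact side chains in the morning. A week of kinetics could not change which one you pick, so there is no reason to run it.

Dissolve the polymer in the pH 5 buffer, take your batch spectrum as planned, and go ahead with the coating.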